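Dear colleague,

Anyone monitoring stored algae would naturally take a healthy fluorescence ratio to mean that they still photosynthesise. Yet electron transport can be undetectable, because the ratio reflects the potential of whatever machinery still fluoresces and never tests sustained work. A sign can survive the ability it usually accompanies. Now consider your plan.

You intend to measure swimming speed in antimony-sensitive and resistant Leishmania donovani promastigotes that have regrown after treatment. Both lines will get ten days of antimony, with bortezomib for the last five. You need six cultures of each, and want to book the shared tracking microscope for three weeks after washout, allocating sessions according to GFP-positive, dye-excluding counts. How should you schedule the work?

Your bookings rest on a sign that asks much less of a cell than your experiment does, and such signs overpredict. The green, sealed parasite is your fluorescing alga, with division still untested. You could reserve days for flasks that stay empty.

After this regimen, quiescent sensitive cells can look viable yet mostly fail to regrow, while a resistant line that looks worse recovers better. The evidence is thin and the cause unknown, but extra time is no assured cure. Before booking, pilot both lines on your schedule and find the fraction of cultures regrown at three weeks. If it is about 25%, start 40 for a 95% chance of six. If it is about 90%, start eight. Confirm each session once weekly inspection shows motile, multiplying cells.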